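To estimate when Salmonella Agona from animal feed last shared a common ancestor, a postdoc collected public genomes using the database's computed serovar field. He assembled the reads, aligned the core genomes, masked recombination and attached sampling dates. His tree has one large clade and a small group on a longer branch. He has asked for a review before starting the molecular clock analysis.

The date depends heavily on whether the small group is Agona, because a few distant genomes can move the root far back. The database field cannot establish that. Precomputed calls sometimes fail to reproduce with the same software, and can admit a related serovar as a block.

He should retype everything with local SeqSero2, bettercallsal and SISTR, set aside probable mixtures, and group disagreements by serovar and antigen. For each disputed antigen, he should build a gene tree, using fliC or fljB for H and rfb for O, with undisputed Agona and references for the alternatives. He should also cluster core genome MLST (cgMLST) allele profiles and gene content separately.

If local calls, the antigen tree and clustering all contradict the stored name, the group should leave the Agona set. An Agona label in SISTR's cgMLST column does not rescue it, since that merely identifies the nearest reference.

A long branch alone is insufficient, as serovars can be polyphyletic. If only genome similarity suggests renaming, he should mark the group unresolved, date the tree both ways and seek confirmation with antisera.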